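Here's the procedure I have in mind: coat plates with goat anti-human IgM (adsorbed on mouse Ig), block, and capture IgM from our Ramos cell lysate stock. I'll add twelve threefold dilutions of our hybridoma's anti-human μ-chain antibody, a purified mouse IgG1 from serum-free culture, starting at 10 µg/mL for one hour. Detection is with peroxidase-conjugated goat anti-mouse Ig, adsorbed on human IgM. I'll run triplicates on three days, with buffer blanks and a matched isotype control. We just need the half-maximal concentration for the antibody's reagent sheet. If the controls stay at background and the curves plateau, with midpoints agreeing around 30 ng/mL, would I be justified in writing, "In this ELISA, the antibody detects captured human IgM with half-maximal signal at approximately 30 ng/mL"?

Let's see whether the range fits first. Twelve threefold steps from 10 µg/mL take you down to about 0.06 ng/mL, and 30 ng/mL falls between the sixth and seventh points. That leaves plenty of curve on either side to define the plateaus.

Could something else produce the signal? Ramos cells make IgM, so the lysate supplies the right antigen, and capture followed by washing removes most other material. The coat might grab your mouse antibody directly, but it's adsorbed on mouse Ig, and the isotype control would reveal residual binding, as it would any Fc-binding material from the lysate. The conjugate might recognise human IgM, but it's adsorbed against that, and those same control wells would light up. Both polyclonals are goat, so there's little basis for one recognising the other.

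The coat could also mask some μ-chain epitopes, though a full titration curve would show that enough remain accessible. And much of the lysate IgM may be monomeric, unlike serum pentamers, but you aren't claiming the same midpoint for every preparation.

Now, 30 ng/mL of IgG is about 0.2 nM. At that concentration an hour may not reach equilibrium, and bivalent binding, antibody depletion or the detection step could all shift the midpoint. Those would matter if you were reporting an affinity constant. Your sentence says "in this ELISA" and "half-maximal signal", though, so they're simply part of the assay you're describing, and agreement over three days would show that the number is repeatable under those conditions.

So yes, run it as planned. If the controls and curves come out as you describe, that sentence is justified for the reagent sheet.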